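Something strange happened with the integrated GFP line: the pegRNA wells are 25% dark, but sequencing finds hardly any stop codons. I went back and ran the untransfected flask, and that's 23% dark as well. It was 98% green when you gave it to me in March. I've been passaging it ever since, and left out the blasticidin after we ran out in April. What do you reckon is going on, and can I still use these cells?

Most likely the GFP has been silenced, or nonexpressing cells have taken over part of the culture, during the time without blasticidin. Your 25% against a 23% background means little or no editing, which agrees with the sequencing. I wouldn't use this flask as it is for a GFP loss assay.

1. The best fix is to thaw an early vial, if one was frozen, and restore blasticidin at the original concentration once the cells recover. Check that they're about 98% green, then bank plenty.
2. Otherwise, reselect for one to two weeks, with parental cells alongside to confirm the drug kills. Dark cells dying fits silencing or loss of the whole cassette, or a mix-up with parental cells.
3. If dark cells survive, GFP is probably off while resistance remains on. Sort the green cells, keep them under selection and check that they stay green for a few passages. If they drift again, pick a stable clone.

Run an untransfected control every time, and go back to a fresh vial every couple of months. The low editing needs its own check, so on the repeat, include a transfection marker and a pegRNA known to work, and allow five to seven days for existing GFP to fade.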